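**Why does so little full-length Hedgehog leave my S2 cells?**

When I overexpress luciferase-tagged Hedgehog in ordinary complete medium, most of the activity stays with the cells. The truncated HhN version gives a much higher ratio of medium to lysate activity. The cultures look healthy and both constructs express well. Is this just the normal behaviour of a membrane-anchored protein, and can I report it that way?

**Best answer:** People usually blame the anchor, but that assumes the protein has acquired it. S2 cells make no cholesterol, and complete medium can leave overexpressed Hedgehog without enough for autoprocessing. The trapped precursor still contributes to your lysate reading.

Give both constructs water-dispersible cholesterol at the supplier's 1× strength, beginning five days before induction and continuing through expression. Compare secretion and lysate blots with untreated cultures. More cleavage and release of full-length Hh, without more HhN release, points to a shortage. The benefit varies with serum and expression level, so check yours before interpreting the gap.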